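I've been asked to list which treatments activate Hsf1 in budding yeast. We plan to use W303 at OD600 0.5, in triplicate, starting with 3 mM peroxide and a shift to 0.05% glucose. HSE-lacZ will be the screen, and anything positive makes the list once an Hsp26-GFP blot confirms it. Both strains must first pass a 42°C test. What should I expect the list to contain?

I notice that both detectors earn their place with one stimulus, and are then asked to agree about others. A reporter shows a regulator's activity only through its own promoter, protein and assay. If different stimuli reach that regulator by routes that favour different promoters, which is plausible but unproven, two reporters can match on one input and diverge on the next. Demanding agreement then gives me the blind spots of both.

Which reporter misses what has to be observed. Although heat induces both strongly, HSE-lacZ can detect peroxide while barely registering starvation, and tagged Hsp26 or Btn2 can do the reverse. So starvation could fall out at my screen, and peroxide at my confirmation. I might hand over an empty list after discarding two responses.

Results vary between labs, so I'll check this in our background. I'll build HSE-lacZ, Hsp26-GFP and Btn2-GFP strains and try each against both stresses, titrating peroxide around 3 mM for 30 minutes and comparing 0.05% with 2% glucose over several hours. Each signal gets divided by that of a mock transferred in the same way, and each stress gets the reporters that respond reproducibly. One responding reporter will be enough to make a candidate. For confirmation, I'll mutate the heat shock elements in that promoter, which should remove the induction if it depends on Hsf1.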